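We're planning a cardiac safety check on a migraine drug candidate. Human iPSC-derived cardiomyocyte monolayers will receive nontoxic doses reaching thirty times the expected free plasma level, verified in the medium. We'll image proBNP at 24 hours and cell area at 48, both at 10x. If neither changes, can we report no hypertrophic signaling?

Underdosing is the usual objection, but your verified exposure margin answers it. I'm more concerned that you would be judging a process by its later consequences, which leaves out every case where it starts without producing them. Virologists undercount foamy virus this way: reporters that need the viral activator overlook the many infected cells in which it isn't active.

Your drug could likewise switch on hypertrophic genes without visibly changing the cells, and receive a clearance it hasn't earned.

In these cultures, two- to fivefold rises in NPPA or NPPB mRNA can escape both proBNP staining and morphology, and even endothelin-1 may fail to enlarge the cells. Images alone support only "no change detected by imaging". Measure both transcripts by qPCR at 24 hours in independent differentiations, alongside endothelin-1 and 10 nM bryostatin-1. Report inactivity only if both controls respond and the upper confidence limits for both genes stay below your vehicle-based threshold.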